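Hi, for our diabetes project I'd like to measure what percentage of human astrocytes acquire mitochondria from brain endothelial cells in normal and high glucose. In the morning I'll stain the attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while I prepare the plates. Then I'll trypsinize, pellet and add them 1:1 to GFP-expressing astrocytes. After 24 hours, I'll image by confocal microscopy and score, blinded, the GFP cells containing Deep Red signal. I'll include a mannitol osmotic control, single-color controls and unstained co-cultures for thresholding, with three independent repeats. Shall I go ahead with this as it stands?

The readout is Deep Red inside a GFP cell, so I need to work out what else could put it there. Single-color and unstained controls cover bleed-through and autofluorescence, confocal sectioning should distinguish most overlying endothelial cells, and blinding handles scoring bias. Mannitol covers osmolarity. That leaves the assumption that the dye stays with the mitochondria it first labeled.

MitoTracker Deep Red is a membrane-permeant cation that accumulates according to membrane potential. It can react with protein thiols, but I cannot assume all of it becomes covalently attached. Three rinses, an hour in fresh medium and pelleting will remove extracellular dye while leaving a concentrated intracellular reservoir. That reservoir then has 24 hours to leak beside an equal number of astrocytes, whose own polarized mitochondria will concentrate whatever escapes. I would see convincing mitochondrial signal inside GFP cells even if no organelle had moved. A threshold set on unstained cultures would count those cells as positive.

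Could the glucose comparison survive as a difference over a shared background? I cannot rely on that, because high glucose can change membrane potential in either cell type, altering both release and uptake. Mannitol would not reproduce that metabolic effect, and three repeats would simply repeat it. Conditioned medium from stained donors could expose leakage, but a negative result would not exclude dye passing at cell contacts.

I would not go ahead as it stands, since dye transfer is likely to inflate the percentage and could create a false glucose effect. I would label the endothelial cells with a stably expressed, mitochondrially targeted protein such as mito-mCherry, keep the existing controls, and score labeled mitochondria lying within the astrocyte volume in z-stacks.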